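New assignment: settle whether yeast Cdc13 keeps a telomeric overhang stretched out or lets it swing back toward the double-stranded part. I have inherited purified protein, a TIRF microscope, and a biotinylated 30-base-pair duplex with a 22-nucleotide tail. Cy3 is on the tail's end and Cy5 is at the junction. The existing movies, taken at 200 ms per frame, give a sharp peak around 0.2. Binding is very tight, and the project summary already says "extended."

I should compare three acceptor positions before keeping that word. Cy3 stays at the tip, while Cy5 goes at the junction, about four base pairs in, or about eight in, with all conditions matched.

My reason is that the present construct measures just one distance. The tip could be meeting the duplex somewhere Cy5 barely senses. Efficiency is 1/[1 + (r/R0)^6], where r is the dye separation, and with a Förster radius R0 of 5.4 nm, just 2 nm separates 0.4 from 0.9. Shifting four or five base pairs moves the dye about 1.5 nm and nearly halfway around the helix. Tight binding tells me nothing about such motion.

Each construct needs its own bare DNA and bound baseline, since relocating Cy5 alters both. I'll shorten frames to 100 ms or less and go through hundreds of traces apiece, because occasional subsecond spikes would hardly dent a histogram.

Then I'll report the dynamic fraction and compare distributions from the moving molecules. Whichever placement gives the widest reproducible range gets used for kinetics, and it may not be the deepest. The highest FRET will locate the closest approach only approximately, given differences in dye orientation and surroundings.

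If spikes appear, I must show that Cdc13 is still there. They should continue after washout and be independent of protein concentration, and binding should withstand competitor DNA. Values exceeding those of folded bare DNA would argue against simple refolding. Labeled Cdc13 would give a further check.

I can't assume a loop exists. The basis for this approach is one protein–DNA system in vitro, so my own constructs must decide. For now, the summary will say that no close tip-to-junction approach was detected at 200 ms and that looping toward other sites remains possible.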